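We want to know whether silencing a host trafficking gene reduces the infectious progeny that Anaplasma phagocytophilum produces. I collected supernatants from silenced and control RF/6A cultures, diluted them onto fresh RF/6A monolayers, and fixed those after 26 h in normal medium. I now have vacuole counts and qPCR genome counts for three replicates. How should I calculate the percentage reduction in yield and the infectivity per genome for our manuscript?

Both quantities depend on titers that these plates cannot reliably supply. Vacuoles do not fuse, so each marks one infectious unit, but they begin exocytosing their contents around 18 h. By 26 h, many originals are gone and small secondary vacuoles have appeared. Counts may be only about a quarter of what they should be. You cannot assume that the error cancels between samples, or repair it by multiplying by four. Genome counts are no substitute, since they include bacteria that are no longer infectious.

Repeat the readout with release blocked.

1. Collect new supernatants at matched times and use them at once. An hour in medium at 37°C costs about half the infectivity.
2. Put duplicate twofold series on confluent RF/6A cells, calling this time zero. Spin at 1,000 × g for 3 min and incubate for 1 h.
3. Rinse twice with warm buffer, add antibiotic-free medium, and incubate at 37°C in 5% CO₂.
4. **At 16 h, add chloramphenicol to 105 µM (34 µg/ml) in all titration wells, and leave it until fixation.** Without bacterial protein synthesis, the vacuoles stay full and intracellular. Never treat the source cultures, because that would suppress the release you are measuring.
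5. At 24 h, fix for 10 min in ice-cold methanol.
6. Score vacuoles positive for both DAPI and P44. Average four fields per dilution in wells with under 50 per 40× field.
7. Verify that counts halve along the series. In parallel paraformaldehyde-fixed wells, outline vacuoles with vimentin staining. They should be full, perinuclear, and negative for APH_0032. Empty surface vacuoles bearing that marker, or clusters of single-bacterium vacuoles, suggest that release escaped the block.
8. Calculate units/ml as mean count × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.

With matched cell numbers and volumes, each replicate's percentage reduction is 100 × (1 − silenced titer ÷ control titer). Infectivity per genome is units/ml divided by genomes/ml.

This schedule is established for only one strain. If yours differs, locate the start of release by passing hourly supernatants onto fresh cells, and treat about two hours earlier.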